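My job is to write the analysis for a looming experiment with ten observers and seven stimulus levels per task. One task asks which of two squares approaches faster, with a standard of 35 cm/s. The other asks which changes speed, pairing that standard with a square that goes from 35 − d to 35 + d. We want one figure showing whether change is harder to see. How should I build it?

A shared axis has to mean the same thing for both tasks, and one of mine has two candidate sizes: how much the target changes, and how far it departs from its rival. A forced choice only requires telling the rivals apart. If I plot something bigger than the difference that allows this, the surplus will be read as poor perception.

The square changes by 2d, but starts and finishes only d from the standard. Call the ordinary threshold Δ. Anyone comparing finishes needs d = Δ, so the full step would plot twice as high. Anyone comparing the two within-interval changes needs d = 0.71Δ, given independent Gaussian noise, and would still plot 1.41 times as high. Dividing by the starting speed would stretch that again. My figure would say "harder" even with equal sensitivity.

So the axis will be the between-interval difference over the standard: (end speed − 35)/35 for change, and (test speed − 35)/35 for discrimination. I'll read both fits at 75% correct and join each observer's points. An inset will show d/Δ with its confidence interval and lines at 0.71 and 1, captioned to say that matching a line doesn't prove a strategy. Full steps go in a labelled supplementary table.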